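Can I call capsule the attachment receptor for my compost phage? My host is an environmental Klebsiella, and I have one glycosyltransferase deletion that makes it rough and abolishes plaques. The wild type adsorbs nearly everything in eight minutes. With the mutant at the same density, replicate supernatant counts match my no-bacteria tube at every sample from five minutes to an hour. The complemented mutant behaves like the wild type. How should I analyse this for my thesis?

Yes, the usual interpretation fits your data.

A single mutant becomes misleading when it continues to adsorb phage and someone calls that binding capsule-independent. A rough, plaque-resistant strain, including a wcaJ deletion, may retain very large polysaccharide and capture most of the input over an hour, whereas a lookalike captures hardly any. In that situation, you would examine extracts on an alcian blue gel and follow at least two different capsule mutants at early and late times. Not every laboratory sees this behaviour, so it should be checked for each phage and host by looking at the end of the time course.

Your mutant still matches the no-bacteria tube after an hour. With no remaining binding to assign, you can go straight to the ordinary analysis.

1. Convert plaque counts to free titres, allowing for dilution and plated volume.
2. For each replicate and time, calculate percent adsorbed as 100 × (1 − free titre / time-matched cell-free titre). This corrects for phage decay and losses to the tube. Keep small negative values, which are expected from counting noise.
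3. Plot all three strains with their replicate variation, and state the cell density. Show the full hour for the mutant, but end the other curves before progeny are released.
4. Present plaque formation separately from any spot clearing. Missing plaques could reflect a later block in infection, so the adsorption curves are your evidence about attachment.
5. Include the complementation result, which argues against an unrelated mutation or an effect on neighbouring genes.

You can then write, "Adsorption required capsule synthesis, remained at background for 60 minutes in the deletion mutant, and was restored by complementation." That supports capsule as the primary receptor under your conditions. It leaves open whether the phage contacts something else after binding capsule, which your claim does not need to settle.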